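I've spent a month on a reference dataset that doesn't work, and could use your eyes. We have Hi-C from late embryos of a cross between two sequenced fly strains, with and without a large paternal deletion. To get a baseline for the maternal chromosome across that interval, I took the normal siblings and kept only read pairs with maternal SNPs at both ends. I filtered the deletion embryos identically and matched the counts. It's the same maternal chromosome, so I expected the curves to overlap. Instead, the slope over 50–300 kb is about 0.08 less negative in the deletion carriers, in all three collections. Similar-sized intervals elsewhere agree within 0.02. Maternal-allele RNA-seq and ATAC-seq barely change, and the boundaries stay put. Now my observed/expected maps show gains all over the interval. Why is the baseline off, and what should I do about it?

The likeliest cause is homolog pairing. In normal siblings, the maternal interval is often paired with the paternal copy, whereas in carriers it has no partner. A lone fiber is probably more flexible and makes relatively more mid- and long-range contacts, flattening the decay even with unchanged chromatin states. Your SNP filter removes contacts between homologs, but neither it nor matching counts can undo pairing's effects on folding or competition for ligation. You have probably built a paired baseline for an unpaired region, which fits the shallower slope, local effect and unchanged expression and boundaries. This is less certain for an interval with paired flanks than for a whole chromosome, so check it as below.

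Fit the expected curve separately for each genotype within the interval, using the same SNP-informative bins. The widespread gains should largely disappear. Test remaining focal changes across your three collections, and report the 0.08 shift separately, since the new expected absorbs it. Your month's work is the control for that result.

First, compare slopes from unbalanced counts, because balancing or masking differences could also distort the interval. Then check allele assignment using apparent paternal calls inside the deletion, which should be nearly absent. If both pass, see whether normal siblings have maternal-paternal contacts across the interval, and whether inactive as well as active chromatin flattens in carriers, as pairing loss would predict.

For a direct test, use FISH in normal embryos to compare distances within the interval in paired and unpaired nuclei. Unpaired copies should resemble the carriers. If you need an independent unpaired baseline, use a paternal rearrangement that retains the interval but demonstrably disrupts its pairing.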